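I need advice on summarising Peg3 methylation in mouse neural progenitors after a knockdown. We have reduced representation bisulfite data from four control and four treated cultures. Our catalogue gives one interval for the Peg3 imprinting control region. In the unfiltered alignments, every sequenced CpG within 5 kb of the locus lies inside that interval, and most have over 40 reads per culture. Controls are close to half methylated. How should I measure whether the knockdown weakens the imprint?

Average methylation over the catalogued interval as it stands, using the same CpGs in all eight cultures. Retain sites with at least 20 reads in each, calculate 100 × methylated reads / total reads per site, and take one mean per culture. Include sites whether or not they differ significantly, since choosing only those that changed would inflate the effect.

Catalogue coordinates cause trouble when sequenced CpGs carrying the imprint lie between two entries or just past an edge. An overlap then throws away evidence, and the intervals need merging or extending. Your unfiltered alignments rule that out. There is one interval, and it already contains every nearby CpG you sequenced, so moving its ends would leave the score unchanged.

Compare the four treated means with the four control means, treating cultures as the replicates. Give the difference in percentage points, its uncertainty, the coordinates and the number of CpGs. A consistent decline from the control level supports a weakened methylation imprint over the covered part of Peg3.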